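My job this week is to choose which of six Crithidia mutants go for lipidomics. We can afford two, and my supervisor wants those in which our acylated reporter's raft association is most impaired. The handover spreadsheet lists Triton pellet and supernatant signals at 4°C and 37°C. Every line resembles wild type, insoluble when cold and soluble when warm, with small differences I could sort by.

Sorting these numbers could spend our budget on noise. Both conditions are saturated, so a badly impaired line could pass for normal.

Before shortlisting, I'll find the temperature at which wild type barely begins releasing reporter, where a weaker grip should fail. I'll bracket 20°C, since that value is only tentative. Then all seven lines get an identical 10-minute extraction there, in biological triplicate. I'll compare each mutant's pellet/soluble ratio with wild type by Welch's t-test, allowing for multiple comparisons, and send the two lowest, provided they are convincingly reduced.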